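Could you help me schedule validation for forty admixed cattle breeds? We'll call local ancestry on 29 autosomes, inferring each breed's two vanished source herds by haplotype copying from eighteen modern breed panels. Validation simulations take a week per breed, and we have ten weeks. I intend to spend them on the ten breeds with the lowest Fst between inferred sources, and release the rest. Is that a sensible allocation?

Your triage assumes that the hard cases are those whose originals are most alike, yet the originals are known only through living relatives. Relatives that sit midway between two ancestors offer little help in separating them, whatever the distance.

A breed with remote source herds but uninformative panels would therefore be released unchecked, while you might spend a week on one that was already well resolved.

In human fits, source Fst can be almost uncorrelated with expected accuracy, probably for this reason, and the panel contrast Rst does modestly better. I'd suspect the same in cattle, so test it before booking the weeks. For each panel, square the difference between its Fst to the two sources and divide by the mean of those two values. Average across all eighteen to get Rst, then plot expected accuracy against both statistics. Unless source Fst clearly tracks it better, give your slots to the lowest Rst fits, and simulate with the true sources withheld from the donors.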